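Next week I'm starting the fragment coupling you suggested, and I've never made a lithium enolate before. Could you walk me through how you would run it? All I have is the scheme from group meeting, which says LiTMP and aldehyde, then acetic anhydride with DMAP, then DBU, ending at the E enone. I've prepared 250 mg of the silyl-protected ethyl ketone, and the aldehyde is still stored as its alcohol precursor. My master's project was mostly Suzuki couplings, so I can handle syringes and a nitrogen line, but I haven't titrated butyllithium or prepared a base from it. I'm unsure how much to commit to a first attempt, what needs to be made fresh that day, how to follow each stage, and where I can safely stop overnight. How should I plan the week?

Commit 25 to 50 mg initially, using these typical conditions.

1. On Monday, dry your glassware and titrate butyllithium against diphenylacetic acid, supervised because it can ignite. Trial the alcohol oxidation with Dess-Martin periodinane.
2. On Tuesday, make fresh aldehyde and base. Under nitrogen, add butyllithium (2 equivalents) to dry tetramethylpiperidine (2.1) in THF (1 mL) at 0 °C. After 30 minutes, cool to −78 °C and add ketone dropwise. Stir 30 minutes, hold at −50 °C for 20, then recool and add aldehyde (1.5). Monitor the internal temperature, since enolising above −30 °C can give Z enone later, even with excess DBU. Quench cold with ammonium chloride after two hours, extract and check by NMR.
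3. On Wednesday, acetylate with acetic anhydride (5), pyridine (10) and DMAP (0.1) in dichloromethane, following by TLC.
4. On Thursday, stir with excess DBU at room temperature, overnight if needed, until LC-MS shows no acetate. Check E/Z by crude NMR and purify on Friday.

Both worked-up intermediates can wait overnight in the freezer.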